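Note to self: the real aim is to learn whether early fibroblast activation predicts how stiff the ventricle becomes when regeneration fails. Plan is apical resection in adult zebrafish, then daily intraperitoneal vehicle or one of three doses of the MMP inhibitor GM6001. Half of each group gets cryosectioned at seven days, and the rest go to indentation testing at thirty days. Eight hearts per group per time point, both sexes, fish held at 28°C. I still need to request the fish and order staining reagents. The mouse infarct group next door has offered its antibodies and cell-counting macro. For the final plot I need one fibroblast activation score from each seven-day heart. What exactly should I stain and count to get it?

I need one number per heart that reflects activated fibroblasts seven days after resection. The easy route is to borrow the mouse group's alpha smooth muscle actin antibody and macro, then count positive cells in the wound as myofibroblasts.

If that gave tidy counts that meant nothing, the likeliest cause would be that I had counted the wrong cells. In an injured zebrafish heart, smooth muscle proteins can appear in vascular mural cells, epicardium and dedifferentiating muscle, while fibroblasts making matrix need not express much of this actin. GM6001 could change vessel growth and muscle regrowth, so the error could itself track dose. That seems likely enough to change the stain before I order anything.

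Vimentin would not separate resting from activated cells, and collagen protein would partly reflect the drug's direct effect on matrix breakdown. The periostin gene postnb is a closer match to injury-activated fibroblasts. Its protein is secreted, so detecting the transcript makes assigning signal to cells much easier. Activated epicardium expresses it too, but I can exclude the outermost cell layer, and the valves lie far from the apex.

Seven days should catch a strong response, and variable resection size is manageable if I count per unit area. Mixed sexes should add little bias in balanced groups. However, the stained fish are never the indented fish, so my plot can only relate four group means and cannot establish prediction in individual hearts.

I will stain postnb by fluorescent in situ hybridization, with DAPI for nuclei and MF20 to outline muscle. The score will be postnb-positive, MF20-negative cells per square millimetre of wound plus a 100 µm border, excluding the surface layer and averaged over three spaced sections through the injury. I will fix the positivity threshold using spare injured and uninjured hearts, then count blind to dose. I am fairly confident this measures fibroblast activation, but much less sure it will track later stiffness.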